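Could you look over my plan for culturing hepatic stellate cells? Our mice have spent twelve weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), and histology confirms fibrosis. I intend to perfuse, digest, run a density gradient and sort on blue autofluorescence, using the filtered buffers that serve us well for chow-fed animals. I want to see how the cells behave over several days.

These cultures start from livers that can already contain bacteria, probably from the gut, so every preparation may become contaminated despite filtered buffers. After the EGTA perfusion, put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer, and keep antibiotics in the medium. Treat chow controls identically, and inspect both daily beside a buffer-only well.

Fibrosis does not simply mean droplet loss, either. Gate separately for fragile, droplet-rich, green-autofluorescent cells. They appear to be stellate cells, but check with desmin, CD45 and F4/80 staining.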